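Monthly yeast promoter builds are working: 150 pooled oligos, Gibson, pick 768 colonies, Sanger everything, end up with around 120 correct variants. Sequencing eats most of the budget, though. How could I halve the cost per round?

Replace Sanger with one pooled run of barcoded colony PCRs. At $3 to $5 a read, you're spending roughly $2,300 to $3,800 a round, whereas PCR and pooled sequencing should come to $500 to $1,000.

Keep picking into eight 96-well plates. Amplify across the promoter and both junctions using 96 forward primers barcoded by well and eight reverse primers barcoded by plate. Use 10 µL reactions with 1 µL of diluted culture and about 25 cycles, then pool equal volumes and bead purify once. The primers cost around $1,000 but last for years.

I'd use paired-end Illumina if the amplicon is under about 450 bp, because it handles the poly(dA:dT) tracts in yeast promoters well. Nanopore suits longer inserts and is often quicker, but can miscall those tracts. Aim for at least 100 reads per well, reject mixed wells, and check that your provider returns raw reads without fragmenting the amplicons. Validate the first run on a plate you've already Sanger sequenced.

If you'd rather avoid demultiplexing, sequence only 384 colonies and add the missing designs to next month's pool. That halves the Sanger bill and probably still gives 90 to 100 variants, since later picks are mostly repeats. You can check the tradeoff today by counting the distinct correct variants in four of last round's plates.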